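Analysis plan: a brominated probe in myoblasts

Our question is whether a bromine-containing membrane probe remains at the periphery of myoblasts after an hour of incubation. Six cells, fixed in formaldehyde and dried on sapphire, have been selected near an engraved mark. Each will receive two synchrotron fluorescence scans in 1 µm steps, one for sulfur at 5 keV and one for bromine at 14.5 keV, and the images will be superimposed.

The 5 keV scan deposits roughly ten times more dose at equal fluence, which may explain why fixed, dried cells sometimes shrink during it. We will therefore map bromine first and sulfur last, with the briefest workable sulfur dwell. Reversing this could pull peripheral probe inside the previously measured outline, mimicking entry into the cell. Alignment on the engraved mark would not repair that distortion. Since laboratories disagree about the effect, we will map a seventh, spare myoblast twice at 5 keV and see whether it narrows.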